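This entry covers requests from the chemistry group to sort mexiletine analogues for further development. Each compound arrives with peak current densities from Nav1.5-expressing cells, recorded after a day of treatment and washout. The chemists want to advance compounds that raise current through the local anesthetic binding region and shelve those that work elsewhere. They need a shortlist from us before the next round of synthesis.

A quick shortlist based on F1760A alone could discard the very compounds they want. That mutation weakens acute block, yet mexiletine's slow enhancement persists.

1. Screen against Y1767A first, because it removes the parent drug's enhancement. Add F1760A if possible, since larger analogues may contact both residues.
2. Include wild type and a 100 µM mexiletine control, because an unresponsive batch cannot classify anything.
3. Divide every transfection between compound and vehicle for 24 hours to balance expression. Serum binds drugs, so calculate free concentration as total concentration times unbound fraction.
4. Wash out, because lingering block hides gains. Use about 15 mM external sodium for voltage control, and verify full availability near −140 mV.
5. Calculate compound-to-vehicle current density ratios and test the construct-by-treatment interaction, nesting cells within transfections. Size groups from pilot variance, since gains can be modest.
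6. Shortlist compounds whose enhancement disappears in Y1767A. Mark the assignments provisional, because altered folding or gating could mimic lost binding and analogues may bind differently. Check gating and surface staining before committing.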